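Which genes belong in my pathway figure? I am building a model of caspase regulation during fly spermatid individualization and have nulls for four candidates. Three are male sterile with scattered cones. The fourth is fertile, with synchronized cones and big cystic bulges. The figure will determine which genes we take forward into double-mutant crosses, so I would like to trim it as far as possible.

Most people would drop the fourth gene, but that could discard a real contributor. Good cysts sustain fertility, and cones and bulges can look fine while about half the cysts never individualize. How often mutants behave this way is unknown, so check yours with transmission electron microscopy. Use several two- to four-day-old males plus matched controls, selecting central cysts with mature mitochondrial derivatives. Tally membrane enclosure and cytoplasm clearance separately for each male. If either failure rate exceeds controls by more than your prechosen margin, keep the gene, though its role may be indirect. Meanwhile, draw it with a question mark.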